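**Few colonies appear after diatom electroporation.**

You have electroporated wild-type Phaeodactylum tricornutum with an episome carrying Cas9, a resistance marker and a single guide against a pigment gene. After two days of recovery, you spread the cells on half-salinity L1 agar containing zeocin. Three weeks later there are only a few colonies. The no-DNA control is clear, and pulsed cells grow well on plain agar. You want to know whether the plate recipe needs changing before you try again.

Keep the recipe. Poor recovery calls for a supplement when Phaeodactylum APT knockouts are being selected on 10 µM 2-fluoroadenine. In that case, 5 µg/ml adenine brings through substantially more knockouts while selection remains effective. Your plates select for zeocin resistance, and your guide leaves APT intact, so adenine has no expected benefit and could harm the transformants. Work through the usual causes of low transformation efficiency by checking DNA quality and quantity, culture growth phase, pulse settings and zeocin concentration. Include a proven episome as a positive control next time.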